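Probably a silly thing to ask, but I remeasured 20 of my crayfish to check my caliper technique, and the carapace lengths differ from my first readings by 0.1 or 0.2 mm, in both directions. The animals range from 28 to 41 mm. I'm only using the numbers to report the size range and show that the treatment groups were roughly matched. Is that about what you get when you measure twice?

Yes, that's normal for calipers on crayfish, and your technique sounds fine. Slight changes in jaw placement and pressure easily account for 0.1 or 0.2 mm, and differences in both directions suggest no consistent drift between sessions. At worst, that's about 0.7% of your smallest animal, which is negligible against a 13 mm size range.

Keep your original readings and report the overall range, plus the mean, standard deviation and sample size for each group, with lengths to one decimal place. There's no need to remeasure the rest. If you like, add this to the methods: "Repeat measurements of 20 individuals agreed to within 0.2 mm."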